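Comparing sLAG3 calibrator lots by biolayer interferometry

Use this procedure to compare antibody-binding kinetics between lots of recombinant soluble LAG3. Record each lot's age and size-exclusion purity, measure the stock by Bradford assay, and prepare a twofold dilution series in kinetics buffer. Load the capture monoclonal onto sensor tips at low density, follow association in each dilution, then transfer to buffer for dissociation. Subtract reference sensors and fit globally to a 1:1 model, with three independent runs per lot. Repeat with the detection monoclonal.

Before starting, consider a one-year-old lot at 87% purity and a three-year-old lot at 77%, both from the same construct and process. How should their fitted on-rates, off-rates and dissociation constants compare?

Both lots began as the same molecule, so their intact protein should bind alike. During purification and storage, however, some can aggregate, fragment, unfold or become chemically modified at an epitope. Size exclusion detects changes in size, but damaged protein can remain in the main peak. Bradford then counts protein whether or not it binds, and that total becomes the concentration assigned to every dilution.

At the sensor, only molecules with an intact epitope bind, leaving the rest in the well. The observed association rate equals the on-rate times the active concentration, plus the off-rate. Because you give the software the total concentration, it returns approximately the true on-rate multiplied by the active fraction. Dissociation involves only molecules that bound, so the off-rate escapes this error, while the dissociation constant is inflated by the reciprocal of the active fraction. Reference subtraction and repeat runs cannot reveal this, and the fit can look excellent.

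If purity equalled activity, the lots would differ by only 87/77, or about 13%, which is close to ordinary run variation. But purity does not set the active fraction, and two extra years allow further hidden damage. As an illustration, active fractions of 70% and 35% would give a twofold difference. Aggregates that still bind could also slow dissociation through avidity, although low antibody loading should make that secondary.

Expect similar off-rates, but probably a lower fitted on-rate and a higher dissociation constant for the older lot. The gap could well exceed what purity suggests and may differ between the two antibodies. Before interpreting it as changed affinity, measure each lot's active concentration against each antibody, using calibration-free concentration analysis by SPR or a stoichiometric titration, and refit. The on-rates and dissociation constants should then largely converge.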